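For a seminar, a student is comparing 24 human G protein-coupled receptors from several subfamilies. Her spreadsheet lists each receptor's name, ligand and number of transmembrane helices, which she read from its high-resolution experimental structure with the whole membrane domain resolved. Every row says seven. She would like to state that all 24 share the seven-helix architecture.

**1. When can helix counts across one family mislead?**

They can mislead when they come from a sequence-based predictor trusted for its general benchmark score. Related sequences can trigger the same error again and again, so accuracy within a family may be far lower than advertised. Experience varies between labs, which is why anyone predicting counts should check several tools on known members of their own family.

**2. Does that concern apply to this spreadsheet?**

It does not. Each count came from that receptor's own experimental structure, with the entire membrane domain visible. No topology predictor contributed, so there is no prediction error to be repeated. Comparing programs or building a consensus would only add weaker evidence to what she already has.

**3. What should she do?**

She should report that all 24 receptors have seven transmembrane helices and cite the structure identifier for each. Ordinary proofreading of the table is enough, and her statement should refer to the receptors she examined.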